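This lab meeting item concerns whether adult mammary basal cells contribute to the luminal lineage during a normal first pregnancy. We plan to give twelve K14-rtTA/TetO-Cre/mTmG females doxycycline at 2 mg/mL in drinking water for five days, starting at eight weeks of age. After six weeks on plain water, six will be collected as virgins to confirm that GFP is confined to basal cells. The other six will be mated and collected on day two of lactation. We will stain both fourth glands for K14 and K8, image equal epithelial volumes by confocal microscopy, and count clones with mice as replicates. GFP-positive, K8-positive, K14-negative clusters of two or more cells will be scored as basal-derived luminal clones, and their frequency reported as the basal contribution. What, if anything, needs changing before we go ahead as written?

The inference rests on GFP marking only cells that were basal during the doxycycline pulse, so we should ask how else a luminal cluster could turn green.

Could doxycycline linger until mating? Six weeks is ample for circulating drug and Cre protein to clear, so that is unlikely. Could thin green myoepithelial processes be mistaken for luminal membrane? Confocal imaging, both keratin stains and the two-cell requirement largely deal with that. Could the pulse label luminal cells directly? The virgins test this, since confirming basal confinement means looking for even single green luminal cells.

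What the virgins cannot tell us is whether recombination stays off afterward. They are collected before pregnancy, and TetO-Cre can be expressed without doxycycline, through promoter leak or residual rtTA activity. A system that is tight in a resting gland need not stay tight through hormonal stimulation, extensive proliferation and alveolar differentiation. If a luminal cell briefly expressed Cre during pregnancy, it would leave a permanently green, K8-positive, K14-negative cluster, exactly what we plan to score as basal-derived. Our virgins would look clean, and the effect could reproduce in all six mothers.

We don't know that this leak occurs in our animals, but nothing in the design measures it. Because any true basal contribution is probably small, even a little leak could account for the whole result. Neither a longer chase nor untreated virgins would reveal it, whereas untreated mothers would.

So we should make one change and add about six triple-transgenic littermates that never receive doxycycline, mated at the same age, collected on day two of lactation and scored blind over equal epithelial volumes. We then report luminal clone frequency in both groups of mothers and attribute to pulse-labeled basal cells only the excess over the untreated group, provided the virgins are clean. If the frequencies are similar, we report no detectable contribution, with an upper confidence limit.

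We should expect little or no excess, with fairly high confidence, because adult basal cells normally remain lineage-restricted. Whether this line leaks during pregnancy is much less certain, and we need that answer before believing a positive result.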